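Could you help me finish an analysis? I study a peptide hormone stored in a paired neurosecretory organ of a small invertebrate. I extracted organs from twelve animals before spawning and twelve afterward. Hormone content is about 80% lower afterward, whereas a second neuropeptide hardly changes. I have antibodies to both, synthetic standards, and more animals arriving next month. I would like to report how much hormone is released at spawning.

Hold off on the 80% until you know that you collected the hormone-containing tissue equally well at both stages. If the hormone sits in a small region that tears off more often after spawning, you would get this pattern without any secretion. Crab pericardial organs show how serious that can be. Losing the bars that carry ecdysis-triggering hormone can mimic about 95% depletion, while evenly spread peptides change little. Whether your organ has this weakness needs checking, so use the new animals as follows.

1. Double-label whole mounts with your two antibodies. The second peptide is a valid recovery control only if it lies in the same regions as the hormone.

2. Turn that map into an anatomical checklist and apply it to every organ before extraction. This matters most. Drop organs missing any hormone-rich region, never drop one for its assay value, and report the exclusions at each stage. Specify whether amounts are per organ or per pair.

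3. At a single stage, cut the hormone-rich regions off some organs and compare them with whole ones. A decrease approaching yours means the existing extracts cannot establish depletion.

4. Collect verified whole organs immediately before and after spawning, and calculate 1 − (after / before) from those. Stain a few others to see whether the terminals remain but have emptied.

5. Sample the circulation at short intervals through spawning. Make sure the signal co-elutes with your synthetic standard on HPLC, since nonspecific material raises apparent titers.

6. Multiply peak concentration in nM by circulating volume in ml to obtain pmol. This tells you whether the stores could supply the peak, but it ignores clearance and cannot give the fraction released.

If the hormone proves evenly distributed, or the organs reliably come out whole, the concern is much smaller. If you cannot verify completeness, publish the recovered amounts with the tissue-loss caveat and omit the percentage.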